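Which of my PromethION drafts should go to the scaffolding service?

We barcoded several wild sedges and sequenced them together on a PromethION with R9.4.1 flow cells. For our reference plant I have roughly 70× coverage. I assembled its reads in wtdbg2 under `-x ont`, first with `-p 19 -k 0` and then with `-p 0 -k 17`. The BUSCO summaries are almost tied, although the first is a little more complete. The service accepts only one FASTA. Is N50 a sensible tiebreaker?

Your best FASTA may draw on both. Your first command uses homopolymer-compressed seeds and your second uses plain ones. On noisy reads, these can produce contigs with different breakpoints and different missing genes, even when the summaries tie. Any tiebreaker throws away whatever only the loser assembled.

Start with each BUSCO `full_table.tsv`, generated using the same version, lineage and options. Extract the identifiers marked Complete or Duplicated, pass them through `sort -u`, and run `comm -13 first.ids second.ids`. That lists what only the second draft recovered. Its share of all genes searched is about the most you could gain, since some will not transfer. A whole-genome alignment will show whether either draft bridges the other's contig ends.

If you find neither extra genes nor bridges, use the first. Otherwise make it the quickmerge query, setting `-ml 10000` and `-l` to roughly the second draft's N50.

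Support for this is thin, so check that the merge is more complete and contiguous than equally polished inputs, with sensible size and duplication. False joins also raise N50. Polish and purge haplotigs before submitting.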